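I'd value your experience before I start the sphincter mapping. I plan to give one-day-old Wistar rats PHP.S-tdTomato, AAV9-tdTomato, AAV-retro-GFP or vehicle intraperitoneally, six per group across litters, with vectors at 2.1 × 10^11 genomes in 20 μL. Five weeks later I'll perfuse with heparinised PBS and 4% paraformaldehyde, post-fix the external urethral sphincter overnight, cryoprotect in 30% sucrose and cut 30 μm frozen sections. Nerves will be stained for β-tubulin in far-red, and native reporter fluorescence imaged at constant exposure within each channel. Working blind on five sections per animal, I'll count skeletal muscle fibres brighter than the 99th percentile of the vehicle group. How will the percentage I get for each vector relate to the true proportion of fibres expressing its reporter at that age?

Fixed muscle glows by itself, especially in green, so could that pass for reporter? Your vehicle sphincters get the same fixation and exposure, so that glow is already built into each channel's cutoff. Only about 1% of non-expressing fibres should cross it, give or take variation between animals. The cutoff does cost you fibres whose expression is too faint to clear background, and probably more of them for GFP than for the brighter tdTomato.

Each percentage should therefore be a reasonable, somewhat conservative estimate of the true proportion at five weeks. It will be close where expression is strong and low where many fibres are dim, while values around 1% are indistinguishable from none.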